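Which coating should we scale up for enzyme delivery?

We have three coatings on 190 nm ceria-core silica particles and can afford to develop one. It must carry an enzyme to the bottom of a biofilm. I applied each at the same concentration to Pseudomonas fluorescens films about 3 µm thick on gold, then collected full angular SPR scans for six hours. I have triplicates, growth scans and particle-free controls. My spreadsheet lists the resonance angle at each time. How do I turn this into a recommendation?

Best answer: Go back to the raw scans and extract the reflectivity at the bottom of each dip. Your choice depends on penetration, and six hours of angle data could select the wrong coating.

The plasmon senses only the lowest 300–400 nm. Particles arriving there raise the angle, but biofilm loosening lowers it, so it can fall for about eight hours whether or not they penetrate. Meanwhile, particles near the gold scatter or absorb light, making the dip shallower.

1. Fit each dip locally for its angle θ and minimum reflectivity R. Avoid any rescaling that erases depth changes.
2. Check that both had plateaued before injection at t₀, since growth itself can raise R temporarily.
3. Calculate ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀). Subtract the corresponding control changes and plot both against time.
4. Rank coatings by the size and speed of a sustained rise in ΔR beyond control and replicate variation. This gives your provisional choice.
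5. Plot ΔR against Δθ. Upward movement suggests penetration even when the trace heads left, while a horizontal trace suggests weak interaction.
6. Fit a Fresnel model with basal and bulk biofilm layers, looking for an increased imaginary refractive index in the basal layer. Expect poor fits if the film becomes heterogeneous.
7. Repeat for 24–48 hours if possible. A late angle rise above baseline supports accumulation at the base.

Don't use the waveguide feature near the total internal reflection edge to break a tie. In films this thin it can be faint and vanish as the edge rounds, which also happens during normal maturation.

The evidence for this approach covers one species and one particle design, and restructuring can also raise R. Confirm your leading coating's depth by confocal imaging before spending the budget.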